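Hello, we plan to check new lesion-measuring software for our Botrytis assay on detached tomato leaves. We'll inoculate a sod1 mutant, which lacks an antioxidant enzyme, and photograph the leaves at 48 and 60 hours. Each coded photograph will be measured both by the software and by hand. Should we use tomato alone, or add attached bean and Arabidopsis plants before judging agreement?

Observer bias would be most people's worry, but coding the photographs and tracing them independently of the software deals with it.

A stress-defence mutant on one convenient tissue does resemble a known trap. When a test makes little demand on a defence, individuals with and without it look alike. Detached tomato can thus hide much of the gap between detoxification mutants and their parent, possibly through a weaker oxidative burst.

For that to distort a comparison, though, the two sides must differ in their ability to cope. Yours are two measurements of the same lesion, so there is no biological difference to conceal.

Use tomato alone, since that is what the software must read. Include small and large lesions, subtract the droplet area identically for both methods, and plot each pair's difference against its mean.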